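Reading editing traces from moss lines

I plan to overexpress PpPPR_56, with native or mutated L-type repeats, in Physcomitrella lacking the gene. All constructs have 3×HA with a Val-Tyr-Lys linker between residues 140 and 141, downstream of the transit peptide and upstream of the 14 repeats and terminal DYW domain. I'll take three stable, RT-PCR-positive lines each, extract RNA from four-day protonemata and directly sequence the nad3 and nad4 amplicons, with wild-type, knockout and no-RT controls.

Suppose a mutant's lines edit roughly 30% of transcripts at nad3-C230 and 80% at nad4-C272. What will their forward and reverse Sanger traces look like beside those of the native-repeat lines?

The mutant lines will show two overlapping peaks at each editing position, with the unedited base dominant in nad3 and the edited base dominant in nad4. The native-repeat lines should resemble wild type.

| Site and read | Mutant lines | Native-repeat lines |
|---|---|---|
| nad3-C230, forward | About 70% C, 30% T | Mostly or entirely T |
| nad3-C230, reverse | About 70% G, 30% A | Mostly or entirely A |
| nad4-C272, forward | About 80% T, 20% C | Essentially all T |
| nad4-C272, reverse | About 80% A, 20% G | Essentially all A |

The knockout should show only C in forward reads and G in reverse reads.

Editing converts C to U, which appears as T in the amplified cDNA and as A on the opposite strand. Direct sequencing reads the whole population of molecules, so partial editing gives both bases at one position. Because the length does not change, the neighbouring peaks stay single and in register.

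Could the internal HA tag itself reduce editing? It would have to disturb mitochondrial import, RNA binding or catalysis, and it lies outside the transit peptide, repeats and DYW domain. It is also identical in the native-repeat construct, so restored editing in those lines would show that it is tolerated. Likewise, empty no-RT reactions would confirm that the remaining C comes from unedited RNA.

Estimate editing from peak heights as T/(T+C) in forward reads and A/(A+G) in reverse reads. Terminator incorporation varies with sequence context, so the two directions may differ by roughly five to ten percentage points. The nad3 defect will be obvious, while the milder nad4 defect will appear as a small C or G peak beneath the edited one, recurring across the three lines.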